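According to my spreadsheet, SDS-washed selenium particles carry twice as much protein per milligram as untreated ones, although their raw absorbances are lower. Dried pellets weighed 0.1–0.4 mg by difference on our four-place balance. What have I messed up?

Probably nothing in the assay: your pellets are too light for that balance. It reads in 0.1 mg steps, and weighing by difference can easily be off by 0.1 to 0.2 mg, enough to create your twofold result. The lower absorbances fit SDS removing protein, although losing particles during washing would lower them too.

Normalize to selenium instead, measured by ICP on a digested aliquot of each suspension you assay. Alternatively, use a microbalance, or pool enough material to weigh at least 5 to 10 mg, dried to constant weight. If you have any of the original suspensions left, your absorbances may still be usable.

Before repeating anything, recalculate one sample by hand to check the blank subtraction, dilution factor and resuspension volume. Next time, include particles without color reagent, because selenium contributes its own absorbance, and use BCA if you've been using Bradford, which tolerates residual SDS poorly. For now, don't report the per milligram values.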